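This entry is for work that uses commercial calf thymus histone fractions in functional assays or as reference material. The arginine-rich fraction (Merck type VIII-S) is easily mistaken for H3, but by tryptic LC-MS/MS it is mostly H4 and H2 variants, with H3 as a minor component. Treating it as pure H3 overstates the H3 dose and credits H3 with effects that other histones may cause.

The label "arginine-rich" describes amino acid content. H4 is also arginine-rich, and core histones co-purify, which explains the mixture but not H3's low rank. H3 may really be scarce, or trypsin may cut it into short peptides that are undercounted. The product is a mixture either way.

To check your lot, run it on 15% SDS-PAGE beside known amounts of purified core histones, adding a quantitative H3 immunoblot if bands overlap. LC-MS/MS is one way to confirm which histones are present.

If other histones are substantial, the first thing to try is dosing by mass and reporting the material as mixed core histones. In fibrin assays, one workable range is 50–100 mg/L total histone, although not every readout responds. Test recombinant or individually purified H3 alongside the mixture before crediting H3 with an effect.

State an individual histone's molarity only after measuring its mass fraction. Its concentration in µM equals that fraction times the total mg/L, divided by its molecular mass in kDa. Use 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B.

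Do not identify a fraction by its effect on fibrin fiber thickness or turbidity. Type VIII-S can either thicken or thin the fibers, and it can raise turbidity about as much as the H1 fraction does or considerably less. The reason for this variation is unknown. In purified fibrin clotted with thrombin, turbidity can rise even as fibers thin, so use electron microscopy before reading higher turbidity as thicker fibers.

The composition above holds for one supplier's material, so run the inexpensive gel on any new lot or supplier's product. The usual identification is right for the lysine-rich fraction (type III-S), which is mostly H1 by tryptic LC-MS/MS. Recombinant or verified single histones can also be treated as the named protein.

By default, treat type VIII-S as mixed core histones unless your own measurements show otherwise, and choose pure H3 when the question concerns H3.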